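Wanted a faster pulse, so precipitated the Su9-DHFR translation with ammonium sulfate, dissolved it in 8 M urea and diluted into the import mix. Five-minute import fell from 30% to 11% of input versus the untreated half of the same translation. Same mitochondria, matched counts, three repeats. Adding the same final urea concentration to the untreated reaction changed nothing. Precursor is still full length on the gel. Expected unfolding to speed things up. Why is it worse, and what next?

My best bet is that the treatment removed help from the lysate. Strong presequences like Su9 probably recruit factors that keep precursor soluble and deliver it to the receptors, and losing these can cost more than unfolding DHFR gains. The mechanism isn't settled for Su9, but aggregation on dilution would fit, since aggregates still look full length on an SDS gel.

Go back to untreated lysate and keep it undiluted until use. Prewarm mitochondria with 2 mM ATP and 2 mM NADH, add the lysate last and mix immediately. Try a two-minute pulse, stopped with valinomycin on ice. For more signal, titrate lysate and mitochondria.

The next candidate is ammonium sulfate carryover, which your urea control doesn't cover and which can weaken presequence binding. Carbamylation of the presequence is plausible only if the urea was old or heated. If you need unfolded precursor:

- To test aggregation, dilute both preparations into import buffer without mitochondria, spin at 100,000 g for 20 minutes, and compare supernatants and pellets on a gel.
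- To test carryover, put an unlabelled lysate through the same treatment and add it to an untreated import. If it inhibits, respin your pellets and remove every trace of liquid, or desalt into urea buffer.
- Dissolve in fresh 8 M urea, 10 mM DTT and 20 mM HEPES, pH 7.4, for 15 minutes at room temperature, then spin clear. Dilute about 50-fold, mixing immediately, into prewarmed mix already containing energized mitochondria. Try one tube with 10% fresh lysate too.

Sample both preparations at 0.5, 1, 2 and 5 minutes, since the ranking could differ in very short pulses. A fast rise to a low plateau means only a small fraction is competent.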